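What else moves the number that I'm recording? I've been reading about a microscope that measures height with a hovering pipette. Its gap shrinks over strongly charged surfaces, which therefore look too low, so a weakly charged coating on them looks too thick.

In older brains, enlarged fluid cavities may dilute spinal fluid proteins while also contaminating tissue scans. Low protein then possibly looks more closely tied to damage than it is. Both readings carry a passenger that varies between the things compared.

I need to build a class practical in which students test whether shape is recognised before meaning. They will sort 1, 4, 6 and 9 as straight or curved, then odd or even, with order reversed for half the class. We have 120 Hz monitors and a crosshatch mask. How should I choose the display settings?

My passenger, corresponding to charge or cavity size, could be detectability. If crosshatching swallows 1 and 4, students can answer "straight" whenever the screen seems empty. Parity divides that pair, so shape would probably win, and I'd be teaching guessing as processing speed.

One setting for everything won't make the tasks comparable, and neither will calibrating mean accuracy. As with steps between equally charged surfaces, I want the nuisance matched. I'll start with present/absent trials, half blank, across several mask delays, and compute each student's d′ for each digit. We'll adjust individual contrasts until detection is similar at intermediate delays, retest, and carry those contrasts unchanged into both tasks.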